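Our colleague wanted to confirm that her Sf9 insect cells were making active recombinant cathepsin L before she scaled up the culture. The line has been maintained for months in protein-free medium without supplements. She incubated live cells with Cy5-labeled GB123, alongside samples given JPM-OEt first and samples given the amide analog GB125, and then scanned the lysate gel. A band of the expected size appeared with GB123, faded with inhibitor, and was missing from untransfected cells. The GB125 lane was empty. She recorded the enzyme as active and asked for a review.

Serum albumin picks up non-quenched Cy5 cathepsin probes whether or not they have a working warhead, and it stays fluorescent through SDS-PAGE. Cells cultured with serum are therefore expected to give a strong band near 66 kDa with both GB123 and GB125, though only a faint one with quenched GB119. In such cultures, a band's survival on the gel is not enough to show that a protease reacted.

These Sf9 cells, however, have spent months in unsupplemented protein-free medium, so they bring no serum albumin to the experiment. The empty GB125 lane is the expected result and gives no reason to doubt the reagent.

Her reading is sound. Loss of the band with JPM-OEt ties it to protease activity, its absence with GB125 ties it to the warhead, and the untransfected cells tie it to her construct. She can measure the band on an unsaturated scan, subtract nearby background, normalize to protein loaded, and proceed with the scale-up. Neither extra washes nor a different probe is called for.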